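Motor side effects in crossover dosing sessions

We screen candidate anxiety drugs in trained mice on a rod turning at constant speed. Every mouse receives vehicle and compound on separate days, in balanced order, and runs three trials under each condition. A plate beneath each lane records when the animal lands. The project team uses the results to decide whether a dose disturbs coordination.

A compound that relaxes muscles could shorten clinging while sparing stepping. Landing times alone would make that look like incoordination, while ending trials when mice first ride around could hide the effect.

1. Film each trial and note the first complete passive turn. Keep timing until the fall or cutoff, so that both phases are captured.
2. Count all turns as evidence of holding on. Flag trials with none, and those reaching the cutoff, which can conceal differences.
3. Take walking time as time to the first turn, or the whole trial without one. Subtract it from the total to get remaining time.
4. Compare these times and counts within animals, allowing for dosing order and sex. The two mean phase differences add up to the overall drug effect, revealing its source.
5. Read reduced walking as consistent with incoordination. Earlier falls with fewer turns suggest reduced grip or motivation instead, provided the confidence interval for walking excludes a meaningful loss.
6. Measure grip at the same dose before reporting weakness, because the rod cannot distinguish it from unwillingness.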